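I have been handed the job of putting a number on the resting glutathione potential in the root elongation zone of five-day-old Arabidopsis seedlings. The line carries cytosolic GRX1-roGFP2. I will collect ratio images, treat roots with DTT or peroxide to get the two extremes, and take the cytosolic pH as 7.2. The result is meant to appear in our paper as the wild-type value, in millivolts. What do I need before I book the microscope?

I need a midpoint, since any error in it passes straight into my answer. My reflex is −280 mV, but that describes free roGFP2. With GRX1 on its N-terminus, the purified protein titrates about 10 mV more negative. I could therefore report roots about 10 mV too oxidizing, and imaging more seedlings would never reveal it.

So I will purify our exact fusion and run it alongside free roGFP2 in degassed reduced/oxidized DTT buffers (standard potential −323 mV), allowing 2–3 hours at pH 7.0 and 25 °C. Each protein's own endpoints will give its oxidized fraction, OxD. Fitting E = E°′ + 12.85 ln[OxD/(1 − OxD)] then gives the midpoint E°′. For roots at pH 7.2, I will use that equation and subtract another 11.8 mV.

The shift might be a titration bias, and it isn't established inside cells. If my midpoint moves with time, starting state or buffer strength, I will fix the assay first. Then I will publish the potential with our fusion's midpoint and the pH stated beside it.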